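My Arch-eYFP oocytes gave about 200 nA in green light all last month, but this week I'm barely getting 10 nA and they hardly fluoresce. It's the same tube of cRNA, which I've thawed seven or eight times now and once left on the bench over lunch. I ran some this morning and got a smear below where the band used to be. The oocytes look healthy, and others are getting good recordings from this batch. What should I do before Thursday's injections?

Your cRNA has almost certainly degraded, so discard that tube and make a fresh batch before Thursday. The smear and the loss of both fluorescence and current all fit, and injecting more won't reliably compensate.

Linearize fresh plasmid, confirm complete cutting on a gel, and clean it up well, since minipreps often carry RNase. Transcribe about 1 µg with your usual capped kit for two hours, treat with DNase, and purify by column or LiCl precipitation. Use new nuclease-free water and filter tips in case contamination caused the problem. This all fits into a day.

Before injecting, heat a sample at 70°C for five to ten minutes in formamide loading dye and run it on a fresh gel. You want one sharp band of the expected size, since absorbance alone won't reveal degradation. If it smears, run an RNA ladder or a colleague's good cRNA alongside to tell whether the gel or your prep is responsible.

Freeze the rest at −80°C in 1 to 2 µl single-use aliquots, at 0.5 to 1 µg/µl. On Thursday, keep one on ice, spin it briefly, and inject your usual dose, with retinal in the incubation as before. If you can't get a clean prep in time, borrow a good aliquot or postpone the injections.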